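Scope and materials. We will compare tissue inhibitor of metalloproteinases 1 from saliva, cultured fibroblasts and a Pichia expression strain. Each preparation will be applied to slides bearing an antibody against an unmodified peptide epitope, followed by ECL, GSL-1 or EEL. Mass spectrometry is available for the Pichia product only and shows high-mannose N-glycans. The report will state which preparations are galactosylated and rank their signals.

Control selection. Controls will be chosen by measured binding. Yeast protein without detectable galactose can bind all three lectins, sometimes surpassing galactosylated forms with ECL and GSL-1. Using it as the baseline could produce false negatives, while taking its signal at face value would misidentify its glycans. This behaviour has limited support and is inconsistent across laboratories, so we will test our product against buffer for each lectin.

Thresholds. Each preparation will supply its own negative through PNGase F digestion, once the ligands are confirmed as N-linked. We will include mock digests, verify removal independently and recheck capture. Each lectin's threshold will be the digested replicates' mean plus three standard deviations. Controls well above buffer will be investigated first.

Ranking. Signals will be compared at matched capture within the rising portion of a dilution series, because order can change with concentration.

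Interpretation. Positives must pass the threshold and decline on digestion. Since PNGase F also removes high-mannose glycans, assigning galactose will additionally require galactosidase sensitivity or mass spectrometry. Microvirin-positive preparations will otherwise be reported as ambiguous.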